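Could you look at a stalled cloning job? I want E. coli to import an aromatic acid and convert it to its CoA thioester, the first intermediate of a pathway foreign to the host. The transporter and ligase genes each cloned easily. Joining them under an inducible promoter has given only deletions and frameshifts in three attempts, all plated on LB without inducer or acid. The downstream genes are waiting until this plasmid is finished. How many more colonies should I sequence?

Stop screening and build a larger plasmid that includes a thioester-consuming enzyme. Promoters leak and LB can supply traces of substrate, so correct clones may die by trapping their small CoA pool in an unusable product.

Choose a downstream enzyme that frees CoA using cosubstrates the host supplies. Even a slow one may match this trickle. Insert it before or while joining the transporter and ligase, then confirm that both still work.

The evidence covers only benzoate, and the mechanism is inferred. Comparing clone recovery on defined medium and LB helps test it.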